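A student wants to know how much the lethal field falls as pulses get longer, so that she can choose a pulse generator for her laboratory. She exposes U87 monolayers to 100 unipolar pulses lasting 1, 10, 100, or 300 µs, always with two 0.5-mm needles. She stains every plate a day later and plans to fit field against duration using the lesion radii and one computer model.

**Which points on her curve are doubtful?**

All may be too high, because a day of detachment and repopulation can move borders inward, where the field is stronger. The 100- and 300-µs points have a further problem: bubbles may cover the narrow cathode and alter local fields in either direction. The curve's height and shape could both mislead her purchase.

**How should she obtain values worth fitting?**

She should repeat the series in buffered medium with a 1.2-mm cathode and a 0.5-mm anode, spaced 2.2 mm on center, and stain with propidium after 2–4 hours. She then measures the radius r from the anode center, perpendicular to the line between electrodes. Each threshold equals the applied voltage times the field at r in a new 1-V simulation.

**What should she verify before buying?**

Evidence across laboratories is mixed, and the 100-µs boundary is approximate. She should confirm that her harshest train leaves the cathode clear, that lesions peak at her chosen time after resealing, and that changing the voltage leaves each threshold unchanged.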